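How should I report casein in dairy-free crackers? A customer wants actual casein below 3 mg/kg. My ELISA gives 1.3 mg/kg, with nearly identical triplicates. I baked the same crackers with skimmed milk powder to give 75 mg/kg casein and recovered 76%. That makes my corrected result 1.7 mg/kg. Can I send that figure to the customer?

Not yet, because your 76% describes crackers containing twenty-five times the limit. Recovery from baked food can drop steeply towards trace levels while triplicates stay tight. For egg, it can fall from about 80% to 40% or less. Whether casein does so in your crackers needs checking, but you fail at any recovery under 1.3/3, or 43%, so hold the batch.

Mix diluted milk powder premix into dough to give about 1.5, 3, 6 and 15 mg/kg, and bake these with a blank. Assign true values from casein added per kg of finished cracker. Extract each repeatedly, together with your sample.

Unless recovery proves flat, locate your reading y between neighbouring reference readings y1 and y2, whose true contents are c1 and c2. Report c1 + (y − y1)(c2 − c1)/(y2 − y1), without extrapolating below the lowest level. Then confirm the curve with an independent bake at 3 mg/kg. Ship only if your sample reads beneath that bake by more than the measurement uncertainty.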